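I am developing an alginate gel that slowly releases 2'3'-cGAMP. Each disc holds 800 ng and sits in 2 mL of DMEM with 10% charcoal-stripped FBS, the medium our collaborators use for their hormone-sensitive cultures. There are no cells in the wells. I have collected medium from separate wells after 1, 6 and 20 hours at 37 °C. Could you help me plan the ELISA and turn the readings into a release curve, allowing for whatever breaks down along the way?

A quick calculation using a decay rate from ordinary serum would probably overstate release, perhaps giving more cGAMP than the disc ever held. Ordinary FBS destroys cGAMP through soluble ENPP1. Charcoal treatment leaves most protein in place, but that does not mean every enzyme remains active, and stripped FBS can lack this activity. With no cells to contribute ENPP1, expect most released cGAMP to accumulate intact.

1. Prepare a stability control by adding free cGAMP at 400 ng/mL to medium from the same serum lot. Sample it immediately and after 1, 6 and 20 hours at 37 °C. The missing activity has been reported for just one commercial product, so this check matters.

2. Calculate the ceiling. Complete release gives 800 ng in 2 mL, or 400 ng/mL.

3. Divide the expected concentration by the midpoint of your standard curve to choose a dilution. For a midpoint of 2 ng/mL, use 1:200 for all the stability controls and for discs that may have emptied. Also run disc samples at 1:20, since release may be partial. Relying on light dilutions alone could put your late samples off the curve.

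4. Multiply each reading by its dilution factor. Calculate control recovery as the concentration at each time divided by the initial concentration.

5. If recovery is close to complete, apply no decay correction. The fraction released is the concentration in ng/mL × 2 mL ÷ 800 ng. A low value then points toward cGAMP remaining in the gel, or a lower load than intended.

6. If control recovery is poor, repeat that control with an ENPP1 inhibitor added 30 minutes beforehand. Rescue implicates the serum, and you should rerun the discs in a lot that passes.

This curve will not tell you how long cGAMP lasts in an animal, or in your collaborators' cultures if those cells express active ENPP1.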